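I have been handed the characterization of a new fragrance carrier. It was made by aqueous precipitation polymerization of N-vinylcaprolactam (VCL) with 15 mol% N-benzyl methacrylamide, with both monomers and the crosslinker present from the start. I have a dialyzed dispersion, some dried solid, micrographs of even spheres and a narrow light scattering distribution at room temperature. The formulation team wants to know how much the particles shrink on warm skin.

Particles can look this uniform whether or not they contain VCL. I would normally picture the faster methacrylamide forming a core and VCL adding a shell. But fast comonomers with hydrophobic groups near the backbone can exclude VCL, and a 15 mol% batch feed can then give nearly pure comonomer spheres that never shrink. That behavior is known for pyrazole monomers, so for my benzyl compound it is only a possibility to test.

I need composition first. I will record proton NMR of m grams of dry solid in deuterated chloroform, with a weighed standard whose signal clears my aromatic peaks. Comonomer moles, n, equal standard moles times the comonomer-to-standard ratio of integrals per proton. Ignoring crosslinker, VCL moles are v = (m − nM)/139.2, where M is the comonomer's molar mass. I will compare n/(n + v) with 0.15, then compare sizes at 20 and 50 °C.

If poly(VCL) signals are missing and size stays flat, I will try a long-spacer methacrylate, or add comonomer about three minutes after initiation to reduce enrichment. Either replacement will need its own NMR.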